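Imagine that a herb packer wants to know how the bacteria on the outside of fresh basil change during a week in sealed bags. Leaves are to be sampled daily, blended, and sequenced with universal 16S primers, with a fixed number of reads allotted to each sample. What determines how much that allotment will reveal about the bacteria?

The primers copy both bacterial templates, B, and chloroplast templates, C. If these amplify equally, N reads contain about N × B/(B + C) bacterial reads. Doubling both templates gains nothing, so we should lower C/B, even at some cost in yield.

That suggests detaching the bacteria and leaving the tissue behind. Shake 1.5–5 g in phosphate-buffered saline with 1% BFR Peroxyvir biofilm remover (two hours, 25 °C, 180 rpm). Sediment the debris (300 × g, 15 minutes), then pellet bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C). Extract with GeneJET Genomic. For kelp, prefer QIAamp Fast DNA Stool, whose minute yields still sequence well.

In frozen Palmaria stenogona and Saccharina japonica, this gives less DNA but a lower chloroplast share than swabbing or homogenizing. The credit may belong to intact host cells, or possibly to the slow spin, but only the resulting ratio enters our formula.

In Ulva lactuca that ratio is not clearly improved over homogenizing, so for basil we must measure it. Sequence three washed and three blended portions using one kit, and choose washing if C/B falls while enough bacterial reads remain.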